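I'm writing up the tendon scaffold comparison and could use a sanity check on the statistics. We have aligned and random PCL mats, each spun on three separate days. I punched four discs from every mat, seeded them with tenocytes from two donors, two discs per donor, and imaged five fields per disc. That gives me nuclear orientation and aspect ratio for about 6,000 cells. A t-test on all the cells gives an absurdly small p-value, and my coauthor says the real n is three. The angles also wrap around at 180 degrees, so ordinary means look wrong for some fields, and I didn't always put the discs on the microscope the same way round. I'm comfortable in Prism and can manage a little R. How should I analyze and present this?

Your coauthor is right: n is three mats per group, because cells, fields and discs are subsamples.

1. Measure alignment strength per disc, which doesn't depend on disc rotation. With angles in radians, use `Mod(mean(exp(2i*theta)))` in R. Doubling handles the wraparound, and the result runs from 0 (random) to 1 (parallel). If a disc moved between fields, score each field and average.
2. Take each disc's median aspect ratio.
3. Average both measures within donor, then within mat.
4. In Prism, use a paired t-test if both types were spun together each day, otherwise Welch's. Report differences with 95% confidence intervals.
5. Plot the three mat means over the disc values, marking donors by symbol. Conclusions apply to these two donors.

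Center angle histograms on each disc's mean direction, and say so. Claiming alignment along the fibers requires a fiber reference image.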